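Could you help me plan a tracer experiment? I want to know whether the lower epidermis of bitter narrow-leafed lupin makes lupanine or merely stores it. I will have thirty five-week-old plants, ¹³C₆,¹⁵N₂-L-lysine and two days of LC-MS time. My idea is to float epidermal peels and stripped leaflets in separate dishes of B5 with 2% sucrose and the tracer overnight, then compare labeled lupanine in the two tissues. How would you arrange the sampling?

Reverse the order, so that you label the leaf whole and peel it at harvest. Lower epidermal peels of this species lose nearly all their alkaloids within six hours in that medium. By morning, a productive epidermis could look inactive. The loss is known from one high-alkaloid cultivar, so expect it in your bitter plants, although its cause is unsettled.

1. Detach the leaves and stand their petioles in 5 mM labeled lysine in water, keeping them supplied throughout. Give control leaves unlabeled lysine.
2. Take replicate leaves at 0, 6, 10, 18 and 24 hours.
3. Strip the lower epidermis and freeze it at once. Freeze the remainder separately, remembering that it includes the upper epidermis, which resists peeling.
4. Measure labeled lysine, labeled lupanine and unlabeled lupanine by LC-MS. Calculate percent labeling as 100 × labeled lupanine / (labeled + unlabeled lupanine). Expect the peel to lead in both labeled lupanine and percent labeling from about 10 hours.
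5. Compare labeled lysine between the fractions to judge whether a better precursor supply explains that lead.
6. Confirm the source by quantitative PCR of biosynthetic genes in freshly frozen fractions, and by mass spectrometry imaging at 6 and 10 hours. Feeding alone cannot exclude rapid import from neighboring cells.

This procedure works for lupanine, though it has not been established as superior to peel feeding, which might succeed under other conditions. Alkaloids further down the pathway label only faintly in a day, so do not count on locating those.

If you also float a few spare peels, labeled lupanine in a mesophyll-free one would show that it can make the compound unaided. An empty one would not rule out synthesis. Commit your thirty plants chiefly to the petiole time course.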